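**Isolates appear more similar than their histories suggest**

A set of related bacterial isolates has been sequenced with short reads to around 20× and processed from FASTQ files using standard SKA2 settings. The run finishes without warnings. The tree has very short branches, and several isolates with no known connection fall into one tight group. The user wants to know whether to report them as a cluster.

Erroneous k-mers usually occur once or twice, whereas genuine ones have counts scattered around the effective coverage. With shallow reads, that scatter extends below the default cutoff of 5, so over half the true SNPs can disappear from the alignment.

To fix this, plot the counts from `ska cov` at your working k, making sure to include the shallowest isolates. Review the fitted cutoff, or take the histogram's trough for greater sensitivity. Repeat `ska build` from the reads with that `--min-count`, typically 3 here. Most lost SNPs should return. Report the cluster only if it persists.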